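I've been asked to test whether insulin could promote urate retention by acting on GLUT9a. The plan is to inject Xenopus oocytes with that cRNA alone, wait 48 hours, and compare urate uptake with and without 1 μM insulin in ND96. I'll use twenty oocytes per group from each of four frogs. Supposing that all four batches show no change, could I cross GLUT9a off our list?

I'd be judging a human protein by a response that another animal's cell has to deliver. Anything in the bath that holds back that delivery would look exactly like an insensitive target. Agreement among batches wouldn't distinguish the two, since they would all share the bath.

My messenger is the frog's own insulin pathway, and my bath contains 2 mM K⁺. I couldn't have guessed it from the recipe, but that is enough to flatten a GLUT9a response that otherwise reaches about threefold. The explanation is probably reduced signalling, though membrane voltage or a direct action on the transporter could contribute. I'd be eliminating a candidate that can respond.

So a flat result in ND96 won't justify crossing it off. I need an isotonic K⁺-free arm, made by exchanging the KCl for NaCl to give 98 mM NaCl in total. I'll rinse into it before the half-hour insulin treatment and stay in it for the hour of uptake, with untreated and water-injected oocytes in both buffers. A phospho-Akt blot should tell me whether the signal arrived.

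A positive there will show capacity to respond, without giving its size in a kidney. And because taking K⁺ away may move resting uptake, I'll record the background-corrected amount of extra urate next to the fold change for each buffer.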